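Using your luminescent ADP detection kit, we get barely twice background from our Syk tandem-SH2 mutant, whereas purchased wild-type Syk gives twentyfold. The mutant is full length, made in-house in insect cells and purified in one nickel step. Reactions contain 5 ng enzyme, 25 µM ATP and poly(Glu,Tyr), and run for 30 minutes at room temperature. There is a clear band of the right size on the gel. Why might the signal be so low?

My best bet is that your 5 ng contains much less active kinase than the purchased enzyme does. I wouldn't blame the mutation yet, since disrupting the SH2 region usually spares or increases Syk activity.

1. The amount of Syk may be overestimated. Nickel eluates from insect cells contain host proteins and often aggregates. Quantify the band against BSA standards, and add size exclusion if needed.

2. Your enzyme may be less phosphorylated. Unactivated Syk is autoinhibited and can lag at low ATP concentrations. Preincubate concentrated enzyme with 100 µM ATP and 10 mM magnesium chloride for 30 minutes, then desalt to remove the ADP formed. Also check whether the purchased Syk is preactivated or just the kinase domain.

3. The enzyme may be inhibited by elution buffer or lost on dilution. Desalt it, then dilute freshly into buffer containing 0.1 mg/ml BSA and 1 mM DTT.

To distinguish these on one plate, titrate 2 to 200 ng of mutant with and without preactivation, and spike your storage buffer into the purchased enzyme. Include wells without substrate, because contaminating ATPases also generate ADP.

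If activity stays low, check substrate phosphorylation by phosphotyrosine blot and sequence the whole construct. Either way, prepare wild type by your own method, as that is the comparison that tells you what the mutation does.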